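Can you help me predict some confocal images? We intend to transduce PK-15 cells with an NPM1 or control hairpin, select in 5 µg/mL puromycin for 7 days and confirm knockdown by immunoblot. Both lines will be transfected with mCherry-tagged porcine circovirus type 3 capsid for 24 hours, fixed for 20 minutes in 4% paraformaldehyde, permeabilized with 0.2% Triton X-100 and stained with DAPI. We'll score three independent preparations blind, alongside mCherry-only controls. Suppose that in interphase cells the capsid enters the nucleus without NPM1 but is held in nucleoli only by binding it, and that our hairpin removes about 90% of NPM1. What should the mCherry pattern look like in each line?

Let's follow the capsid through the experiment. Import works in both lines, so what changes is retention, and we need to ask whether anything else could create or conceal that change.

We start with the week of hairpin expression and puromycin. Resistant cells in both lines see the same drug, but sustained NPM1 loss can slow growth and shift the S-phase fraction. Could that relocate the capsid? Nucleoli persist throughout interphase, and we have assumed that retention there depends on NPM1 binding. To mimic the knockdown, we would need both strongly stage-dependent binding and a wholesale shift in stage. A modest redistribution won't do that, and DAPI lets us exclude mitotic cells, whose nucleoli have disassembled.

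Next we have the tag, fixative and detergent. mCherry is monomeric and has no appreciable nucleolar affinity, which our tag-only control checks. Triton could wash out untethered protein if it came first, but 20 minutes in 4% paraformaldehyde should already have crosslinked the capsid in place, and mCherry stays fluorescent through both steps.

Finally, NPM1 is abundant, so the remaining 10% could still hold some capsid, and the blot averages over cells with different degrees of knockdown. With the capsid overexpressed, though, a tenfold loss of binding sites should markedly reduce enrichment. We might see some residual nucleolar signal, but hardly the control pattern across the population.

So in control cells we expect bright mCherry concentrated in a few nucleoli, matching the DAPI-poor regions, over a dimmer nucleoplasm. In knockdown cells we expect mCherry to remain nuclear but spread through the nucleoplasm, with nucleolar enrichment much reduced or absent and no substantial cytoplasmic buildup. Some nucleoli may look irregular or keep a faint signal. mCherry alone should be diffuse through the cytoplasm and nucleus in both lines, and the nucleolar-to-nucleoplasmic intensity ratio will capture the capsid difference well.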